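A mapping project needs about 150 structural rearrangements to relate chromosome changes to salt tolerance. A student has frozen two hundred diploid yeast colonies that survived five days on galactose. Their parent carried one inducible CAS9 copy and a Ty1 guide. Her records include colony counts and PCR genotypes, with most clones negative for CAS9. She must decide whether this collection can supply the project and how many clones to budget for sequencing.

Count the CAS9-negative clones as usable.

1. Why should they contain rearrangements? Cutting probably caused their CAS9 loss, so they were altered before escaping. Tally that selected event separately.

2. How many clones does she need? Assume about three alterations each, excluding aneuploidy, with half being structural. Dividing 150 by 1.5 gives roughly 100 clones. The evidence is sparse, so she should check that average in a pilot.

3. Would longer induction reduce that number? It probably would not, because cutting ends after CAS9 is lost. Two to four hours gives similar yields with much better survival.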